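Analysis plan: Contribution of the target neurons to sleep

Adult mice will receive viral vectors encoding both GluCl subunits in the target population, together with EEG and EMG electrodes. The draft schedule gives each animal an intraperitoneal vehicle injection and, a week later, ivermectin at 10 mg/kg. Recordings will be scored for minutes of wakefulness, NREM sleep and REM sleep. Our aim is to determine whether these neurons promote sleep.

A paired test of ivermectin against vehicle is the natural first choice, but it cannot isolate silencing. At 10 mg/kg, ivermectin alone can increase wakefulness and reduce NREM and REM sleep, making the neurons look sleep-promoting.

We will therefore establish the dose first, in identically operated mice expressing only the β subunit, which forms no functional channel. We will record 24 baseline hours and at least 48 hours after each candidate dose, beginning at 5 mg/kg. That dose can work without detectably disturbing control sleep, whereas 2.5 mg/kg may be ineffective. Because evidence for this window is limited, we will accept a dose only if no state shifts and confidence intervals exclude changes of the size we seek. Electrophysiology on day two must confirm silencing in two-subunit mice.

Both groups will then receive vehicle followed by ivermectin at matching circadian times, with four days recorded after each. For each day's light and dark phases, we will calculate (ivermectin − vehicle) in two-subunit mice minus (ivermectin − vehicle) in controls, and test the group × treatment interaction.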